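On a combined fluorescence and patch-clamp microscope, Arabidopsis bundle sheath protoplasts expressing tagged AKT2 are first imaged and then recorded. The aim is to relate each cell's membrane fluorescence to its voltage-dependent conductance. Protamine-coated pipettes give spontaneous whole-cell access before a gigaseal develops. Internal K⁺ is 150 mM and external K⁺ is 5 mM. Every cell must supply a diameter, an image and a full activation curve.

Begin with the two sources of measured current:

I = G_b(V − E_b) + gP(V − E_rev).

Here G_b is background conductance including leak, g is the maximal gated conductance, P is its active fraction, and E_b and E_rev are the respective reversal potentials.

Separating these terms requires a living cell with a steady background. Holding near the K⁺ equilibrium potential seems natural, but in protoplasts opened without a gigaseal, it often produces inward current that builds until the cell fails. **The command must therefore be chosen for survival: use 0 mV from before contact, and for 20–30 seconds between sweeps.** Wait for the current to decay to a plateau, usually within ten minutes. This premise is empirical, comes from one laboratory, and has no established mechanism. Compare drift and survival in pilot cells before adopting a more negative hold.

The remaining steps follow from the equation. Seal leak reverses near zero, so a small holding current proves little. Check input resistance and access with small steps.

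At the hold, P can be roughly 0.65–0.9, so conventional leak subtraction would remove channel current. Exposing G_b requires closing the channels with positive voltage. Apply one-second commands every 20 mV from +120 to −160 mV, which are brief enough to be tolerated.

Follow each with a 30 ms ramp from +70 to −70 mV. If P barely changes during the ramp, current is linear in voltage, with slope G = G_b + gP. Verify that linearity, then divide by membrane area. Boltzmann gating gives the function to fit for each cell:

G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

G_max is the plateau, z the gating charge, V½ the half-activation voltage, and RT/F about 25 mV. Use junction-corrected step voltages, which can lie about 23 mV below the command with gluconate inside and dilute chloride outside. Compare G_max − G_b with fluorescence.

Finally, the gated term vanishes at E_rev, so the ramps intersect there. An intersection near −30 mV implies that other ions accompany K⁺. Raising bath K⁺ should move it positively, though perhaps by only a third of the Nernst prediction.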